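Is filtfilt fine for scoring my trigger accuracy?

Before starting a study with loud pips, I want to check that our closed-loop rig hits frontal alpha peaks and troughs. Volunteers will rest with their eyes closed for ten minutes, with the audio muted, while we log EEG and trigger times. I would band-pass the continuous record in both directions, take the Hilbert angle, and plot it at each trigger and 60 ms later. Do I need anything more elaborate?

The muted audio is what matters here. Your triggers are only timestamps, so no sound arrives to affect the rhythm or its estimate.

Extra care is needed when loud pips actually play at opposite alpha phases. Then a zero-phase analysis shows the conditions on target at onset and almost aligned about 60 ms later, although an estimate using only earlier samples keeps them roughly opposed. That probably reflects evoked activity spreading backward through the filter. It calls for judging accuracy at onset and reporting later phases from both methods. Your check has no evoked response, so the samples after each trigger are just more resting EEG, and you can use them freely.

Filter the continuous record around each volunteer's alpha frequency, apply the Hilbert transform, and omit triggers near artifacts or the ends of the recording. Subtract the intended phase from each trigger's phase and average exp(i × error). The angle of that average gives your bias, and its magnitude gives your consistency.

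Go ahead with filtfilt for both plots.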